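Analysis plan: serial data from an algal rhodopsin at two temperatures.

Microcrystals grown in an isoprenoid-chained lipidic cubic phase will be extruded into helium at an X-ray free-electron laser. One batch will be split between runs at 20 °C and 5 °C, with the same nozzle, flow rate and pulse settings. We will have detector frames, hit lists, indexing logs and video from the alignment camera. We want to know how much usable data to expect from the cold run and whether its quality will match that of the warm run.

The mean number of crystals in a shot scales with the length of lipid that the beam crosses, and the nozzle alone does not fix that length. A warm cubic phase breaks off regularly under the pulses. A cold, stiffer one can extrude wider and gather into lumps. Hits can roughly double, and although more of them contain overlapping patterns, indexed frames can still increase. Carrying over the warm yield would miss this gain.

1. We will confirm that the mixture stays cubic at 5 °C. Some isoprenoid lipids do so to about 0 °C, whereas monoolein can crystallize below about 17 °C. Crystallization would invalidate this forecast.

2. We will film the interaction point with the beam on, because offline extrusion understates the widening. This is the most important measurement. Averaging dozens of diameters per temperature will give the cold-to-warm ratio r.

3. From the warm hit fraction H, we will calculate λ = −ln(1 − H), assuming randomly dispersed crystals. The predicted cold hit fraction is 1 − exp(−rλ). A short pilot will update this rough estimate.

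4. For each run's H, we will compare the indexed fraction of hits with the expected single-crystal share, −(1 − H)ln(1 − H)/H. A large shortfall will prompt checks for false hits or damage.

5. We will budget by indexed frames per collected frame. If overlaps dominate, multi-lattice indexing will come before dilution, since modeled single-crystal yield peaks near 63% hits.

6. We will inspect unindexed hits for overlapping lattices and compare merging statistics on equal numbers of patterns. A diffuse band near 4.6 Å indicates fluid chains without proving a cubic phase. Sharp wide-angle rings indicate crystalline lipid or ice.

Evidence for this behavior is thin, and the roles of stiffening and overlap are partly inferred, so our own video and pilot will decide the schedule.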